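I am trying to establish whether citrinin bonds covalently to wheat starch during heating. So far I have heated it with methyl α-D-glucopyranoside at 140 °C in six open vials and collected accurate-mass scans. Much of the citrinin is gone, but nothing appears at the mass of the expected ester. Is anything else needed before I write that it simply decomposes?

Yes, repeat the experiment with starch itself. Your glucoside can destroy citrinin while leaving almost no recognizable conjugate, so this negative cannot exclude binding. Dry 200 µg citrinin onto 100 mg starch and heat at 140 °C for an hour, alongside single-ingredient controls. Digest with 2 mL water and 100 µL thermostable α-amylase (95 °C, 30 minutes) before injection. Change your target too, because very little ester remains intact. Extract m/z 369.154, the protonated glucose conjugate after water and CO₂ loss, and homologues spaced by 162.053. Treat matches as tentative, since NMR confirmation is lacking.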